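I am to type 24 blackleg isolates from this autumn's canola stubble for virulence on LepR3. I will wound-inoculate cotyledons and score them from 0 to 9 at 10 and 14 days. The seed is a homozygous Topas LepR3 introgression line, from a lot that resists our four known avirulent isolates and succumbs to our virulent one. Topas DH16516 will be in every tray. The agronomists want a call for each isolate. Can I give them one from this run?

Before I take a high score as virulence, I should ask whether the plant could be responsible for it. Some backgrounds weaken a resistance gene's response so far that avirulent isolates sometimes score 7 or more. That happens with LepR1 and LepR2 in Westar-derived lines, and it varies by isolate, so one good control would not reassure me. With such a line, or an unchecked one, I would have to retest the high scorers against the same gene in Topas, beside the susceptible parent.

But my gene is already in Topas, which responds strongly. The line is homozygous and validated for LepR3, and this seed lot behaves correctly with several avirulent isolates and a virulent one. Clear results need no second background.

I will sow eight seedlings per line for each isolate and inoculate four wounds on each. At 14 days DH16516 must exceed 8, or I repeat with fresh inoculum. Then I will report roughly 2–5 as avirulent and above 8 as virulent, leave intermediate scores unresolved, and send the calls from this run.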